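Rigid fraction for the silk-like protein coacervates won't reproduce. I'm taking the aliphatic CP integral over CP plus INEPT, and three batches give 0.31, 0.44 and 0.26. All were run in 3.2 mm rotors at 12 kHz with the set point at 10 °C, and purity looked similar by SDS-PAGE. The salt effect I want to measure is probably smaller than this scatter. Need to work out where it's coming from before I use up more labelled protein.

The likeliest source is variation in the coacervates' water content and age at measurement. Your ratio cancels the amount of protein, but both CP and INEPT efficiencies depend strongly on mobility.

Use your existing rotors to separate measurement scatter from sample scatter first. Run the oldest, most stable one three times, ejecting it and setting up afresh each time, then run all three in one session. If the single rotor scatters nearly as much as the batches did, the measurement is responsible. If it holds within about 0.02, look at the samples, bearing in mind that they have aged since.

- Hydration may vary with supernatant removal or drying. Compare water to protein proton integrals and check rotor masses. Standardise the centrifugation, final pH and salt, and use sealing inserts.
- Age and shear can both drive beta sheet formation. If your protein contains alanine, look for its beta carbon shifting from about 17 to 20 or 21 ppm in the 0.44 batch. Fix the time from mixing to acquisition, and load by gentle centrifugation.
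- The CP match or pulses may be off, especially with salty samples. Retune and recalibrate on each rotor, and use a ramp with a fixed contact time of about 1 ms.
- The true temperature may vary despite the set point, because spinning and decoupling both heat the sample. Check the water shift against internal DSS, and keep gas flow and recycle delay fixed. Salt increases RF heating, which could mimic your effect.

Also reprocess all three with identical integration limits and baseline treatment, since broad CP signals are sensitive to both.

Then rehearse the packing with unlabelled protein until wet and dry masses give a consistent water content. For the salt series, split each labelled batch across all conditions and compare within batches, so that batch offsets largely cancel. If the ratio is still noisy, normalise CP and INEPT separately to a fully relaxed direct carbon spectrum to see which is varying.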